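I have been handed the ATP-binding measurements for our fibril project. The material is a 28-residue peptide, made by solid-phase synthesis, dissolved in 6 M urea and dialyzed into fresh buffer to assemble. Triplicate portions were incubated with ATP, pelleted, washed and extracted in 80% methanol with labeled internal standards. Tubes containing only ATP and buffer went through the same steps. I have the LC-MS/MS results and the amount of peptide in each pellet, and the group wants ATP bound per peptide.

An extract reports all the ATP a sample held, wherever that ATP came from. So I should ask whether any could have arrived before we added ours. With a recombinant protein it could, because ATP and ADP from the expression host can survive urea and long dialysis. A tube without protein cannot reveal that load, and I would need to extract protein that had received no ATP and subtract its content.

This peptide, though, was built on resin. It has never been inside a cell, and nothing in its preparation supplied nucleotide. There is no host background to subtract, so the tubes we already have are the right blank. They cover free ATP left behind after washing.

I will calculate occupancy in the usual way, as (moles of ATP in the fibril extract − moles in the blank)/moles of peptide recovered. I will use each pellet's own peptide amount and report the mean and spread of the triplicates. Some ATP may come off during the washes, so I will describe the figure as a lower bound.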